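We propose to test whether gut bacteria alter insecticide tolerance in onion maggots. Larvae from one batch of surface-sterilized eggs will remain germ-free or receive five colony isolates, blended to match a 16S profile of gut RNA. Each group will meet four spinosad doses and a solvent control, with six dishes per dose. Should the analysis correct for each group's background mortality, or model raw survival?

Many reviewers would worry about injury from egg sterilization, but both groups undergo it, so it cannot by itself explain a difference.

My concern is that the colonized baseline is built by reading a measure of cellular contents as a census. Contents vary from one kind of cell to another, so the best-stocked kinds appear more numerous than they are. An RNA profile can thus magnify the leading genus, understate the others, or reorder them. Onion maggots given such proportions can survive worse than germ-free ones, even when the same strains are beneficial in DNA-based proportions. You might then be dosing sick larvae and concluding that normal gut bacteria increase susceptibility. Neither analysis would repair that.

Derive the blend from DNA extracted from replicate gut pools. Normalize the five mean abundances to their sum, and combine suspensions of matched viable density in those shares. As experience varies among laboratories, schedule an insecticide-free pilot comparing survival and weight with germ-free and natural-community larvae, and culture survivors' guts to check composition. Once the blend performs like the natural community, model survival with dish as the replicate and a separate baseline for each group.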